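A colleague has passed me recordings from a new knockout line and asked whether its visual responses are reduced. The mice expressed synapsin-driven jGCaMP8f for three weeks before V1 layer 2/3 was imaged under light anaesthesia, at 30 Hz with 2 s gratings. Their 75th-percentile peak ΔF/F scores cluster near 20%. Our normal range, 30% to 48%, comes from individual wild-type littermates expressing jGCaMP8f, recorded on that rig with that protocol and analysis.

Do I need to adjust the range before using it? That becomes necessary when a norm is carried from one indicator to another. In 30 Hz grating recordings, jGCaMP8f yields only about 0.4 times the peak of jGCaMP7f despite its stronger single-spike signal, so an inherited norm makes healthy mice look impaired. A different stimulus or frame rate would also call for new reference measurements.

Here the littermates expressed jGCaMP8f too, and their recordings match. Both groups were measured with the same decay kinetics and the same 33 ms gaps between frames. The range already reflects those effects, and multiplying it by 0.4 would wrongly lower it and hide a real difference.

I'll use it as it stands. After the usual checks of motion and expression quality, I'll compare genotypes with one score per mouse and report the difference with its confidence interval. Scores near 20% are well below our lower limit of 30%, so the straightforward reading holds: this line has reduced visually evoked calcium responses.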